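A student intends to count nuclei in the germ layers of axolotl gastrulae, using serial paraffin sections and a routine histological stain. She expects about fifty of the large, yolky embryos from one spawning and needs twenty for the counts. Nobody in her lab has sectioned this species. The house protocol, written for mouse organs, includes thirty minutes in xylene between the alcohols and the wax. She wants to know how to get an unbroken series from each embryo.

**Question 1. Why should she not simply adopt the house protocol?**

Short clearing follows the familiar warning that xylene makes tissue brittle, but that warning is not a safe guide for every specimen. Yolk-rich early Xenopus embryos are found at the bench to section better after a night in xylene. Whether other yolky species benefit has not been established, so this is a reason to test the clearing time on axolotl. She has no working schedule for these embryos, and every lost section would take nuclei out of her count.

**Question 2. How should she run the test?**

She should take about ten spare embryos of one stage and dehydrate them as a single batch. A starting schedule is MEMFA for at least one hour, 70% ethanol for 24 hours, absolute ethanol for one hour and absolute isopropanol for one hour.

She then divides the batch. Half get the usual thirty minutes in pure xylene and half get 12–16 hours, both at room temperature. Each group is infiltrated with paraffin at 65°C for one hour, embedded, and cut at the same thickness, within 8–10 μm. Everything apart from clearing time must match, or she will not know what produced a difference.

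A labmate should code the blocks so that she can score intact sections blind. She records one score per embryo, since sections from the same embryo are not independent tests. She also stains some slides from each group to see that nuclei can be counted.

**Question 3. What should she do with the outcome?**

If both groups cut poorly, she should examine dehydration and infiltration. If overnight clearing is worse, she should shorten it, and if the two are equally good, she can pick the more convenient. If overnight clearing gives more intact sections and the nuclei stain clearly, she should use it for all twenty experimental embryos.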